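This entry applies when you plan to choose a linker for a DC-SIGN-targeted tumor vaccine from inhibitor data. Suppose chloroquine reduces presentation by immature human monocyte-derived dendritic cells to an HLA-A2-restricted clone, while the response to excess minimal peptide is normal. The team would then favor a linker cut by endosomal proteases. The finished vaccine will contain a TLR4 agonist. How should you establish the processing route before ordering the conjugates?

1. Stain HLA-A2 and check viability after drug and vehicle, matching the assay's dose, time and activation state. Chloroquine can lower this allele despite a normal peptide response. Evidence is limited to three hours at 25 µM, and the effect on presentation is unresolved.
2. Test antigen with and without 100 ng/ml LPS, and with the vaccine's own agonist. LPS can make DC-SIGN-targeted presentation proteasome-dependent, so immature cells could mislead your design.
3. In each state, apply 0.25 µM epoxomicin or 5 µM cathepsin S inhibitor for 30 minutes before and throughout a three-hour pulse. These doses spare HLA-A2 over three hours. Wash before adding T cells to limit their exposure.
4. Read CD107a/b at 45 minutes and interferon-γ at 16 hours. The former can show cathepsin S inhibition better but miss enhancement by LPS.
5. If HLA-A2 falls, first try subsaturating peptide matched to the antigen response. A preserved response favors processing, pending independent confirmation, while a reduced one leaves the route open.
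6. Choose the linker from results obtained with the agonist, using drugs that preserve HLA-A2, viability and peptide responses.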